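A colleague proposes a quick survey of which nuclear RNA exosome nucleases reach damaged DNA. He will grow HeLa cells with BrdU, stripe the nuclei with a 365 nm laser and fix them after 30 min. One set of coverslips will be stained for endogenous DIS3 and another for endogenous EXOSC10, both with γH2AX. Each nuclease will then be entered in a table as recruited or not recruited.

The plan suits DIS3, but it risks a false negative for EXOSC10. DIS3 forms clear stripes in these cells with no extra help. EXOSC10 is held largely in nucleoli, and its stripes are hard to pick out. The table could end up saying that only one nuclease reaches damage when both do.

The main revision is to include cells given 40 nM actinomycin D for 1 h ahead of the laser. This sends EXOSC10 into the nucleoplasm and produces more obvious stripes. I would proceed as follows.

1. Prepare a vehicle coverslip and a pretreated coverslip for each antibody, all sensitized alike.
2. Check the dilution carefully. The nanomolar dose inhibits RNA polymerase I more readily than polymerase II, though it may not spare the latter completely. Polymerase II inhibition reduces recruitment of both nucleases, so a micromolar dose would undermine the entire survey.
3. Irradiate at a single laser setting, fix at 30 min and stain as proposed.
4. Acquire each vehicle and drug pair under identical conditions. Include unirradiated nuclei, where the redistribution of EXOSC10 can be judged apart from damage.
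5. Inspect before counting. Stronger γH2AX, or dispersed EXOSC10 with no stripes, is a reason to try a lower concentration. Only persistently nucleolar EXOSC10 justifies a small increase.
6. Find the tracks by γH2AX in 20–30 cells per preparation, and record the percentage containing each nuclease.

The table also needs a column for treatment. A prominent stripe after the drug does not reveal how much EXOSC10 is recruited without it, so he should not rank pretreated EXOSC10 against untreated DIS3.

I recommend going ahead with this revision. He should report DIS3 from the vehicle cells, do the same for EXOSC10 if those stripes prove clear, and otherwise base its entry on pretreated cells with improved stripes and no extra γH2AX.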